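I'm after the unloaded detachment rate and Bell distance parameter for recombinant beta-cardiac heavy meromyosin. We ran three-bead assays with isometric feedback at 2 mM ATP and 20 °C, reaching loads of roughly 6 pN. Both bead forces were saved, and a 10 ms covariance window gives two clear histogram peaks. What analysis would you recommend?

Fit two Gaussians to each recording's histogram, find passages from the unbound mean to the bound mean and back, and time their edges at the minimum-overlap threshold.

Do not fit that list yet. Feedback recordings can contain covariance spikes, under about 5 ms, that reach the unbound peak in mid-attachment. The resulting splits inflate your slow, high-load rates proportionally most and shrink the distance parameter.

Look at every gap under 20 ms, which is twice your window. If force on the motor bead, in the steered trap, stays outside the noise around its unbound baseline, erase the gap. If it returns, keep two events.

Now remove events under 20 ms. Average force without the first and last 2 ms, subtracting the relaxed baseline after final detachment. Treat duration minus 20 ms as exponentially distributed with rate k(F) = k₀ exp(−Fd/kBT), and maximize the likelihood.

The gap limit has not been optimized, so compare neighboring values and unmerged fits. State the fraction merged, and review near-zero loads, where force cannot settle the matter.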